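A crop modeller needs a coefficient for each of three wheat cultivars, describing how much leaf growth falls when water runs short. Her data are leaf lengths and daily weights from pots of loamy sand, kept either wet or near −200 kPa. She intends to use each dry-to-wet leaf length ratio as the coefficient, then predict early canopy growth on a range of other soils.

Start from what removing water does. It lowers matric potential and also strengthens the soil, from roughly 0.3 to 1 MPa even in loose loamy sand. Impeded roots restrict leaf growth however much water they have.

Suppose, as a working approximation, that the effects multiply. The observed ratio is then D = W × H, where W is the fraction of growth retained under water shortage and H is the fraction retained under hardening. Using D as W assumes H = 1. Yet 0.75 MPa alone can shorten wheat leaves by a tenth to a fifth.

Both factors change together in drying pots, so H needs its own experiment. Measure the pots' resistance with a penetrometer. Grow each cultivar in sand columns with nutrient solution 30 cm below the surface. A 17 kg load on a 14 cm disc gives about 0.75 MPa, and foam dummies give 0.2 MPa. Adjust loads towards the pot readings.

The loaded-to-control ratio estimates H, so W ≈ D/H. If D and H are similar, her coefficient mostly describes hardening and may fail in soils that harden differently. This estimate is indirect, so she should check it in vermiculite, which barely hardens.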